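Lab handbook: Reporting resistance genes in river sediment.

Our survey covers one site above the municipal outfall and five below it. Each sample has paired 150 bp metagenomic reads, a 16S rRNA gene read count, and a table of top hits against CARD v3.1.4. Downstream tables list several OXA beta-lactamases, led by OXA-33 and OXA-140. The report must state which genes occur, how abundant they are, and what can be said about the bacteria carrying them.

1. **Trace the leading references to their full-length allele.** This step affects the result most. Align them with the entire family and merge any entry wholly contained in a longer one. In this release, OXA-140 (705 bp) and OXA-33 (768 bp) are identical to portions of OXA-4 (831 bp). Copying the table would therefore inflate richness and divide one gene's abundance. Take OXA-4 as the candidate regardless of its rank, and do not default to the better-known OXA-1. If an entry fits several alleles, retain them all.
2. **Rerun the search with ties allowed.** Record the fraction of reads with more than one best match. A perfect match cannot identify an allele unless it spans a distinguishing position.
3. **Assemble each sample and predict its genes.** Compare them with full-length references, examining reference coverage and second-ranked hits, because partial entries also match perfectly. Name the allele only if the complete gene sets it apart. Earlier assembly support for OXA-4 is limited, so our samples must supply their own.
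4. **Map the reads back as nucleotides.** Check for even depth and agreement at distinguishing bases, since an assembly can conceal a rarer allele. Keep variants with independently supported differences separate.
5. **Count each read once against the complete gene.** This restores the divided signal. Copies per 16S rRNA gene equal (gene reads / gene length) / (16S reads / 16S length).
6. **Compare length-normalized coverage of gene and contig.** Similar values support the assembled context. A deeper contig suggests that some copies lack the gene, and a deeper gene suggests other contexts. Treat flanking genes as tentative host evidence, because sediment bacteria can carry clinically familiar alleles.
7. **Record the family, allele, merged labels and database release.** Readers need these to follow the assignment, and other releases must be checked afresh.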